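Mixing order can more than double a helicase's unwinding plateau. Purified monomeric yeast Hrq1, in large excess over a short forked duplex with 25-nt tails, unwinds about 70% of the DNA molecules when preincubated with ATP and started with DNA, against about 30% when preincubated with DNA and started with ATP. DNA first is the customary order. Using it alone, you could blame a low plateau on reannealing or a weak enzyme and underestimate what the protein can do.

**What should I do by default?**

Run both orders before interpreting a low plateau. For Hrq1, preincubate the enzyme with ATP and MgCl2 for 5 min at 37 °C, then start with the fork. Use final concentrations of 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. This roughly doubles the plateau, although unwinding remains incomplete. The recipe is for multiple-turnover reactions, where enzyme can rebind. ATP-first traces include the DNA-binding step, so they cannot replace preloaded single-turnover assays.

**Does this mean ATP activates the enzyme?**

Activation is possible but unproven. ATP might instead protect the enzyme from losing activity while warm, or enzyme that meets DNA without ATP might bind unproductively. ATP does shift Hrq1 oligomers toward smaller species, but that cannot explain the gain with purified monomer. Comparing orders is useful whichever explanation is right.

**Will it apply to my system?**

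The effect holds for both monomeric and oligomeric Hrq1 on forks with a 20-bp duplex and a 25- or 65-nt 3′ tail. It is unproven for other helicases, including human RECQL4, and for other substrates, so compare orders there rather than assuming either a gain or no effect.

**How do I decide which order to use?**

Run the two orders side by side with one enzyme batch, identical final concentrations, and the same preincubation time and temperature. If ATP first is no higher, keep the customary order and investigate reannealing, inactive enzyme or ATP depletion. If ATP first is higher, use it to measure multiple-turnover yields, and report the mixing order with every plateau.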